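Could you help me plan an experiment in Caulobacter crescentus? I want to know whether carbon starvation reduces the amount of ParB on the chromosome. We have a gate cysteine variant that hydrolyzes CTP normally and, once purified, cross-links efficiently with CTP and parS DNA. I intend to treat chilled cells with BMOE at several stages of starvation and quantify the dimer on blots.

Validate the readout before collecting that series. In chilled Bacillus subtilis, gate dimers are barely detectable despite good ParB localization, although the purified protein cross-links well. Hydrolysis mutants there give strong dimers even without strong parS sites. Whether Caulobacter behaves similarly isn't established.

1. Cross-link your variant in cells with and without strong parS sites, and calculate dimer divided by total ParB. Caulobacter needs its partition system, so a viable strain without those sites may be unobtainable.
2. Include a separate strain with a cysteine at the C-terminal dimer interface. If it fails to cross-link, fix the chemistry.
3. If the gate signals separate clearly, check that they track ChIP in fed and starved cells.
4. If the control works but both signals are faint or similarly strong, use ChIP-qPCR at parS, flanking DNA and a distant locus, supported by imaging foci. These report local enrichment, so check ChIP-seq widths before comparing totals.

Read the blots as loading only if the first three steps succeed. If they fail or cannot be done, answer the starvation question with ChIP and imaging.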